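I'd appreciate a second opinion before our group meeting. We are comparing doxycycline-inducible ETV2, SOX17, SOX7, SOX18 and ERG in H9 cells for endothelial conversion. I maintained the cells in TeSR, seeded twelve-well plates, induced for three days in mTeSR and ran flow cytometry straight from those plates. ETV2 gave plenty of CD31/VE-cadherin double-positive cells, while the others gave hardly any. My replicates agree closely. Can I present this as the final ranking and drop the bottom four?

Present it as provisional. Your replicates all share one medium and no passage, and either can depress a score. Expect that sparse replating could move SOX17 from a few percent VE-cadherin-positive to around 40%. Medium alone can move ETV2 between roughly a third and nearly all cells.

1. **Reopen your flow files.** Score VE-cadherin and CD31 separately, and add CD34 next time. SOX17 alone gives little CD31, so your double-positive gate would miss much of its effect.

2. **Run every factor in three bases.** Use mTeSR, LaSR basal and plain DMEM/F12, with identical maintenance and added growth factors. Leave insulin out of the DMEM/F12, because it lowers ETV2 conversion. Induce at about 10% confluence and near confluence.

3. **Test replating within each base.** On day 2, dissociate with Accutase and seed about 18,000 cells/cm² on laminin-511 fragment, adding 5 µM Y-27632 and continuing doxycycline. Include densities on either side, unpassaged wells and uninduced controls. Put most of your effort into this step and the previous one.

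4. **Refine afterwards.** Compare three, four and five days, expecting a smaller gain. Titrate doxycycline, bearing in mind that SOX17 needs at least 500 ng/mL for full effect. If CD31 lags, add 25 ng/mL FGF2 from day 2, though it is not known to substitute for passaging. Try E8 maintenance too.

5. **Rank each factor at its best.** Alongside percentages, report yield per starting cell: (positive fraction × harvested cells) ÷ (fraction replated × starting cells).

6. **Validate in another line.** Check acetylated LDL uptake, tube formation and TNF-α induction of ICAM1.

The case for replating comes mostly from one SOX17 line. Some lines gain VE-cadherin without it, and it may do nothing for your other factors. If one is expressed but stays low across these media, densities and durations, you can drop it.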